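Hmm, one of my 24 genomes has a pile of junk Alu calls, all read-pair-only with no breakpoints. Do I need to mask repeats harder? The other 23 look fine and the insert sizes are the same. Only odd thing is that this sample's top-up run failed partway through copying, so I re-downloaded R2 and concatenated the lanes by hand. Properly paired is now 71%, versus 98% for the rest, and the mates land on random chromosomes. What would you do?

Leave the masking alone. Your R1 and R2 files are almost certainly out of sync, probably from a different lane order or a leftover partial file. Mismatched mates produce exactly these pair-only calls.

1. Compare read counts and read names between R1 and R2, especially where the top-up starts. Equal counts alone don't prove correct pairing.
2. Verify the original lane files against the provider's checksums, and download any failures again.
3. Align each lane's pair separately with its own read group, then merge, mark duplicates and rerun the caller.

If the originals are gone, BBMap's repair.sh can re-pair reads by name. Proper pairing should return to about 98%. If it doesn't, run samtools flagstat per lane and drop the bad one. Redo any joint calling that included this sample.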